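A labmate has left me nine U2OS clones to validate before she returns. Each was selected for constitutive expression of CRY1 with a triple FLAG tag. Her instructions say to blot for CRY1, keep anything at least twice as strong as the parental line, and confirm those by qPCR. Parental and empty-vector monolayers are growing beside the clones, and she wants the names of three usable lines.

The twofold rule has to go. Extra CRY1 represses the endogenous gene and depletes the PER proteins that guard it, so a good line might fall short of parental protein even with a tenfold rise in transcript. Her order of work would eliminate it before qPCR.

I'll let any full-length FLAG band qualify. On an equally loaded CRY1 blot, I'll measure the tagged band, the native band and their sum, without rejecting anything. Every qualifying clone then gets DBP qPCR against both controls, analyzed by 2^(−ΔΔCt) with a nonglycolytic normalizer. My three picks will be those that repeatedly lower DBP beyond the spread of the controls, supported by less PER1 and PER2 and more BMAL1.

If a lane looks weak, I'll test total CRY1 mRNA for silencing and check whether FLAG could obstruct the epitope. There is too little evidence to predict a decrease, so I'll see what the independent clones show. My note to her will report increased activity, with abundance listed separately.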